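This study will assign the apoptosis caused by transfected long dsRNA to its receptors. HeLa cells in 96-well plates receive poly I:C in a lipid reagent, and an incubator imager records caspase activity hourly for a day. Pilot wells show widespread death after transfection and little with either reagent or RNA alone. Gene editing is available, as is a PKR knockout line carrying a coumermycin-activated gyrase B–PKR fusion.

The RNA-only wells are still making protein, so they cannot measure what endosomal sensing contributes in transfected cells. Ongoing translation replenishes cFLIP and keeps caspase 8 restrained. Once PKR cuts that supply, the same TLR3–TRIF signal can kill. Subtracting those wells as background would wrongly credit almost everything to the cytosol.

The primary analysis will compare death curves over hours 3 to 24 in parental cells and in PKR, TRIF, PKR/TRIF and MAVS knockouts.

To test cooperation, fusion cells will receive vehicle, 5 µg/ml naked poly I:C, 10 nM coumermycin, or both. We will include a kinase-dead fusion and raise the coumermycin dose to confirm that partial killing has plateaued. With survival expressed as a fraction of vehicle, independence predicts S(both) = S(RNA) × S(coumermycin). Survival below that product will suggest synergy, which should vanish after TRIF deletion and weaken with cFLIP overexpression.

Chloroquine and ammonium chloride will test the need for acidification. Because they can alter lipid-mediated delivery, protection will count only if stress granules persist. We will name TLR3 only if its deletion also protects.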